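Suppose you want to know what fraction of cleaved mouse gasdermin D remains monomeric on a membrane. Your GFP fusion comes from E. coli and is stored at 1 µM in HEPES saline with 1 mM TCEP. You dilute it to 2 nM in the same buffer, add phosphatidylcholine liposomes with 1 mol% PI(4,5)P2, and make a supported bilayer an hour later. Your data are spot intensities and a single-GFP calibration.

Let n(k) be the number of retained assemblies per area with k subunits. Total density is N = Σn(k), and the size distribution is p(k) = n(k)/N. Multiply every n(k) by the same small factor, and p(k) stays unchanged. A normal histogram can thus conceal the loss of most of your protein. Uninserted monomers may wash off without ever entering it.

Your buffer invites such a loss, because 1 mM TCEP, like DTT or 2-mercaptoethanol, suppresses stable binding at 2 nM protein. Hence you should omit it and measure N first. Even a 500-fold dilution into plain buffer leaves 1 mM/500 = 2 µM, plus the caspase's contribution. No harmless level is known, so exchange the stocks or titrate the remainder. Not every laboratory sees the same effect, so check N with and without 1 mM TCEP.

Then obtain p(k) by fitting Gaussians at multiples of single-GFP brightness and correcting for nonfluorescent tags.

The cysteines you meant to protect may already be S-acylated. Test by N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and immunoblotting, with C192A and hydroxylamine-free controls.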